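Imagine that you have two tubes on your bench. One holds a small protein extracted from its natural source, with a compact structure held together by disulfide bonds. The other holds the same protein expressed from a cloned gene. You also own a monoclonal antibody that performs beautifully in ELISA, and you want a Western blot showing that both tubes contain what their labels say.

Let the natural protein choose your conditions. Split each sample, add SDS buffer, and include DTT at a final 75 mM in just one half. Give everything ten minutes at 95 °C, then load two micrograms per lane, with the treatments well separated. Blot one gel and stain its twin, so that you can distinguish missing protein from missing recognition. Keep the treatment that gives a correctly sized natural band.

Why not simply leave the disulfides alone and trust your positive control? Consider the peanut allergen Ara h 2. Monoclonal 1C4 binds recombinant versions whether or not you reduce them. With protein from roasted peanuts, however, skipping reduction can erase the signal completely. Your control passes, and you wrongly declare a genuine sample absent. Reasoning from the fold or from ELISA would lead you straight into that mistake, so for this pair you reduce by default.

We do not know why it happens, and one antibody makes no universal rule. Others lose their epitopes on reduction, so try each unfamiliar pair both ways.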